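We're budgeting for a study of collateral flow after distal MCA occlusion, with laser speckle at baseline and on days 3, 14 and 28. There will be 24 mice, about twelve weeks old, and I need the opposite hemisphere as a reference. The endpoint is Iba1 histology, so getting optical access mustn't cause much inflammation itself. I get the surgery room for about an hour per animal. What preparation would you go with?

I'd use a bilateral intact skull window made with NOA61 optical adhesive and a coverslip. Speckle works through the bone at twelve weeks without chemical pretreatment, and the preparation takes about 30 to 40 minutes. Craniotomy and even thinning can activate microglia, confounding your Iba1 endpoint. NOA61 lets you fix defects before curing, whereas Metabond and cyanoacrylate can set with blind patches over your collaterals.

- Fit the window about a week before baseline. Under isoflurane with analgesia, remove the periosteum, stop all bleeding and dry the bone. Lower an 8 to 10 mm coverslip onto a small central drop, fill from the edges and remove bubbles. Shield the eyes and UV cure just until solid, about 2 to 5 minutes.
- Cover both MCA and ACA watersheds, but keep adhesive off the temporal bone on the occlusion side. Book the occlusion as a separate hour, and rehearse both procedures on a cadaver.
- Keep anesthesia, body temperature, illumination and exposure (about 5 ms) constant. Tilt the glass slightly or use a crossed polarizer to remove glare.
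- Report flow relative to both baseline and the opposite hemisphere, since contralateral flow can also change after stroke.
- Include about four to six shams with windows and temporal drilling, because the approach itself causes inflammation.

Budget for 48 surgery hours, 96 imaging sessions and roughly $1,000 to $1,500 in window supplies plus a UV lamp, subject to quotes. Adhesive results vary between labs, and mild clouding can start after two weeks, so follow two extra pilot mice for five weeks to check clarity and Iba1 before committing the cohort.

Speckle through bone gives relative perfusion and shows larger surface vessels, but won't reliably measure individual collateral diameters. If those matter, add terminal vessel labeling or a separate thinned skull group. If the pilot windows cloud badly, reopen the scalp for each session and image through saline-wetted bone, accepting the repeated incisions.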